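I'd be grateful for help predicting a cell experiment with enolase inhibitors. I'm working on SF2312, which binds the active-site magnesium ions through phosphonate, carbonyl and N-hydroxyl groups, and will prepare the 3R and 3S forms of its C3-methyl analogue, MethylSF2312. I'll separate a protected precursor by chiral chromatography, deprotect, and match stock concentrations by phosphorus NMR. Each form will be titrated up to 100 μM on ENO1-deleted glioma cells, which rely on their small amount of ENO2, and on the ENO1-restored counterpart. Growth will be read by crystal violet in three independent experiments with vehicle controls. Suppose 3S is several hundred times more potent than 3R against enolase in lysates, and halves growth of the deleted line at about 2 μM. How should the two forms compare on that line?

My first question is whether the two forms stay distinct through deprotection and days in culture. In SF2312, C3 carries an acidic hydrogen between the carbonyl and phosphonate, so it can epimerise. The methyl group replaces that hydrogen and removes the route. The hydroxyl-bearing C5 centre may still equilibrate, but that does not invert C3. The large difference in lysates also shows that the separation survived deprotection.

I also wonder whether the methyl changes binding or entry enough to mislead. It could shift potency relative to SF2312, but both forms being compared carry it, and the 2 μM result already shows that 3S enters cells and works. Their charge and polarity are essentially the same. Stereoselective transport is possible, but it would have to favour 3R by roughly tenfold just to bring its half-effect near the top of your range, and by hundreds of times to erase the difference. I see no reason to expect that.

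Finally, a trace of 3S in the 3R stock would go unnoticed by ordinary phosphorus NMR. About 2% would supply 2 μM at the highest dose. However, that much would limit the lysate difference to about fiftyfold. A difference of several hundredfold caps contamination at a few tenths of a percent, enough for at most a slight effect at 100 μM.

I therefore expect 3S to be far more potent on the deleted line. Scaling from the lysates puts the 3R half-effect at roughly several hundred micromolar to a millimolar, so it should cause little or no inhibition across your titration. I would report its IC50 as above 100 μM and the cellular difference as greater than fiftyfold. The ENO1-restored cells should be much less sensitive to 3S and essentially unaffected by 3R, supporting enolase inhibition as the cause.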